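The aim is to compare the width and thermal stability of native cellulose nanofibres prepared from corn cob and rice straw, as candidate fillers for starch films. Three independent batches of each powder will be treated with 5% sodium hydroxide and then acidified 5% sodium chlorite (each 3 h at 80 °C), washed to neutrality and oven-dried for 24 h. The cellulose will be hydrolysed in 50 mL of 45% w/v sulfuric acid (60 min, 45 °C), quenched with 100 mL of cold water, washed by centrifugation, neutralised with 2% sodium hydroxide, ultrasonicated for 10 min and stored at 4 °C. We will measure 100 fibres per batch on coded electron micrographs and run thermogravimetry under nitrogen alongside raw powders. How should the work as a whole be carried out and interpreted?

I first wonder whether the product will still be native cellulose. Sulfuric acid swells and dissolves the crystals at roughly 60 to 65% by weight and above, but 45% w/v is about 4.6 M, or roughly 36% by weight. An hour at 45 °C should attack mainly disordered regions. Likewise, 5% sodium hydroxide is well below the roughly 10% or more needed for mercerisation, and ten minutes of sonication should separate and shorten fibrils without converting their lattice. I expect cellulose I to survive.

Could residues dominate the thermal comparison? Acidic sulfate groups can lower decomposition temperatures by tens of degrees, but this mild hydrolysis should introduce few, and neutralisation gives their more stable sodium form. Rice straw brings silica, though hot alkali should remove most of it. I'd expect that to matter chiefly for the raw powder's residue.

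Oven drying can also bind fibrils into bundles that sonication only partly separates. That may increase the measured widths, but both materials share the treatment, and persistent bundles are part of the filler that would actually enter the film.

I'd go ahead as planned, keeping the cellulose-to-acid ratio and cooled sonication conditions equal and rinsing out the neutralisation salt. I'd image dilute, identically sampled dispersions and compare width distributions using the three batches per source. For thermogravimetry, I'd dry the samples alike, match masses and heating rates, and compare onset and peak decomposition temperatures on a dry basis, remembering that residue under nitrogen includes both char and ash. The nanofibres will probably begin decomposing later than the raw powders because hemicellulose and other less stable components have been removed. I'd interpret differences between sources as differences between native cellulose nanofibres made by this process, favouring finer, well-dispersed fibres that are stable above the film-processing temperature, with reinforcement then tested in the starch films.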